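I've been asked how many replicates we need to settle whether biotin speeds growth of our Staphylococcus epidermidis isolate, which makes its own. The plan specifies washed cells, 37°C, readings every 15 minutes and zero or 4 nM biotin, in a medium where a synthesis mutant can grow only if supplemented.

Stray biotin is the obvious worry, but the mutant's dependence rules out an ample background supply.

What bothers me is that every replicate would be equally comfortable. A response that depends on hardship stays hidden when the hardship is absent. Hamsters kept cold and well fed can go months without hibernating, whereas food shortage brings it on much sooner. My optimal incubator may resemble their full food bowl, and extra replicates would only sharpen a misleading zero.

In S. aureus, biotin can speed growth at 30°C while doing nothing at 37°C. Reports conflict even there, so for my species it's only a suspicion. I'll pilot both treatments at 30°C, 37°C and a tolerated higher temperature, allowing at least 40 hours for the cool plate. Then I'll set replicate numbers from the doubling-time difference and scatter, and report the temperature with each result.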